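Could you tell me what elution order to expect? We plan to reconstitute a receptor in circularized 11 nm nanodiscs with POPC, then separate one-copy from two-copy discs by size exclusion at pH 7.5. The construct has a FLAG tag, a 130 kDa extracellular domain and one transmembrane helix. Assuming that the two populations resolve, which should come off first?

You would be reading composition from a single coordinate, which fails when different structures give the same reading. Analysts meet this with microcystins, where isomers lacking different methyl groups share a mass and retention time and are counted as one compound.

In circularized discs, the confusion comes when an extra copy removes much of the lipid while adding little outside the membrane. That is probably why discs holding two wide barrels within a fixed belt can elute after those holding one, and alongside one-copy discs with a smaller scaffold.

Your receptor offers no such trade. A single helix displaces only a few of roughly two hundred lipids, so the disc stays essentially the same size, while the second copy adds 130 kDa outside it. Expect the two-copy discs first and the one-copy discs second, and collect them in the usual way.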